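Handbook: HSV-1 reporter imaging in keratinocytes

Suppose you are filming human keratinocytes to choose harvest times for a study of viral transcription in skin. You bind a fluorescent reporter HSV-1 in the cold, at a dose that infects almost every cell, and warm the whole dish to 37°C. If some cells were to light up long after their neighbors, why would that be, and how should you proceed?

Simultaneous entry leaves onset staggered, possibly through events inside the nucleus. Warming to 39°C tightens CMV-driven reporter onset in Vero cells at multiplicity 20, but keratinocytes need their own test.

1. Image both temperatures at your dose every ten minutes, preferably with a native-promoter reporter, to measure the spread.
2. Keep 37°C if nearly all onsets fit within one harvest interval.
3. If only 39°C fits, switch once single-cell RNA staining confirms tighter native transcription, because brightness can mimic synchrony. Include heated mock infections.
4. Otherwise, space harvests further apart.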